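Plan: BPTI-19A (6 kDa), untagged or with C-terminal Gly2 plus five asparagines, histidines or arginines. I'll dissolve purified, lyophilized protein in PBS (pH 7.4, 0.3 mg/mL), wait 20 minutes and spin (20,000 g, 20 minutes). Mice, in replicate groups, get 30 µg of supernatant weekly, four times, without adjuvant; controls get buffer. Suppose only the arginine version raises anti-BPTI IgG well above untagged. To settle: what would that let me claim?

I could claim that adding Gly2-Arg5 makes BPTI-19A more immunogenic in these mice without adjuvant. The asparagine and histidine versions would show that this depends on the residue, since equally long extensions failed to do it.

Could the arginine version simply be aggregating? The spin removes precipitate but would leave small soluble oligomers. For those to explain the result, though, this tag would have to promote association more than the other two, and the chemistry points the other way. BPTI is already basic, and five arginines add about five positive charges at pH 7.4, which should increase repulsion and solubility. Asparagine and histidine are largely uncharged at that pH and offer no such protection. The solution is also dilute, roughly 50 µM, and freshly prepared. Aggregation is therefore an unlikely explanation, and the preparation can stay as planned.

I would report the fold increase over untagged protein, with variation between mice. Better cell binding and uptake of the more cationic protein is a plausible mechanism, which I would present as a hypothesis.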